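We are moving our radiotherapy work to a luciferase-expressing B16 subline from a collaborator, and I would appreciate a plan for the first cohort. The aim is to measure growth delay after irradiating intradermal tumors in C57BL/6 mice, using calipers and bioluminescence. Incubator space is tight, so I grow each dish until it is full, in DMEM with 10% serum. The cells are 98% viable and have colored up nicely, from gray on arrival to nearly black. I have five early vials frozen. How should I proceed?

Go back to one of those early vials. In B16F10, a drift from gray to black in full dishes signals crowded, dendritic cells that are worse at founding tumors. They still score well for viability, and their sluggish growth would muddy your growth delay. Here is what I would do.

First, fix the expansion, which matters most. Keep your medium, passage the thaw when it is 50–60% confluent, and implant after three to five passages, all below 80%. For standard B16F10, that ceiling is near 6 × 10^6 cells per 10 cm dish and can be only a day away after seeding 1.5 × 10^6. Time your subline's growth, and borrow shelf space for more dishes.

Second, maintain one sparse dish as a color reference and compare pellets whenever you centrifuge. You are aiming for the gray you started with. The link between shade and tumor quality comes from only one group, and sublines differ, so note both in a pilot. If it holds, make a black pellet an automatic reason to rethaw, even at 98% viability.

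Third, standardize implantation. Take seven- to nine-week-old animals whose shaved skin is pink, since dark skin is growing hair, is thicker and tends to leak. Use a suspension that is at least 95% viable, kept on ice and injected within sixty minutes. Give each mouse 2 × 10^5 live cells, and pull gently on the skin. If the bleb stays behind, it is beneath the dermis.

Finally, decide now to drop tumors smaller than 2 mm on day 4, before allocating radiation, as they are unlikely to top 5 mm by day 12. The B16F10 benchmarks, which your pilot should confirm, are mostly 2–4 mm on day 4, with more than 90% of mice over 2 mm. If you miss them, revisit pigmentation, crowding, cell counts, viability and depth. Budget enough animals for untreated diameters of roughly 5–15 mm on day 12.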